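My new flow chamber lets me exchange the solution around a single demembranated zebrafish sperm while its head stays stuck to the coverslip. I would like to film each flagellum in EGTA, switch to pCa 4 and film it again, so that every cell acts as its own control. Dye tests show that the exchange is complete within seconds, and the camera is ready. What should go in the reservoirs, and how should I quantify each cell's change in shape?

Paired waveforms arise only when the same axoneme keeps beating in both solutions, powered by the ATP you supply. It is natural to pick a concentration that looks lively before the switch. However, more ATP means faster beats from fewer cells, and calcium makes the trade much worse. At 150–200 µM, you may see movement in EGTA and none at pCa 4, leaving you without pairs. Let the calcium reservoir set the ATP for both.

1. Mix a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Strip the sperm in 20 volumes of this with 0.1 mM EGTA. Keep them on ice and finish within the hour.

2. Make two reactivation solutions from the base, one with 0.1 mM EGTA and one with 0.1 mM CaCl₂. Give both 50 µM ADP, which makes beat frequency less variable.

3. Before any paired recordings, dilute aliquots into 10 volumes of each solution at 50, 100, 150 and 200 µM ATP. Count what proportion beat, and log frequency separately. Fill both reservoirs at the level where steady beating is commonest in calcium, which is likely to be near 50 µM. The limit is poorly mapped, so confirm it in your chamber and after any buffer change.

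4. Load the cells and choose ones whose tails are free. Film at around 100 frames per second before and after a full exchange, with the flow stopped. If they halt in calcium, reduce ATP in both reservoirs before blaming calcium alone.

5. From each recording, trace a minimum of five frames through one cycle. Fit the combined tangent angles to θ(s) = κs + b, with s as distance along the flagellum. Subtract |κ| in EGTA from |κ| in calcium for each cell.

6. Check that residuals swing evenly about zero, and treat regions separately if they do not.

Expect a nearly symmetric beat to turn slower and asymmetric. Report the proportion beating in each solution, and remember that these frequencies are far below those of intact sperm.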